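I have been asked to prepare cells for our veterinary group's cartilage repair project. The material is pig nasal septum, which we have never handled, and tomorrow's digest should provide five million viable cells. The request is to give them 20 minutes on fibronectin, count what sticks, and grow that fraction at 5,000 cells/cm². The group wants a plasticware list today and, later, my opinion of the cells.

An attachment count comes from every cell that grips fibronectin quickly enough to survive the rinse, whether or not it is a progenitor. In fresh human septal digests that can be about half the cells, far above the articular tenth or anything CD49e staining would suggest. I cannot assume that pigs match humans, and even the human results differ among laboratories. My first digests will have to settle the number.

For ordering only, I'll borrow the human estimate of 0.55 times viable input, with a range of 0.35–0.70. That gives 2.75 million attached cells, possibly 3.5 million. Dividing by 5,000 gives 550–700 cm², so I'll have four T175 flasks available, plus some for controls. Planning on 10% would give me just 100 cm².

On the day, I'll reserve an unsorted aliquot, then subtract the cells in the combined supernatant and rinses from the number loaded. Handling losses push that estimate upwards, so I'll also count attached cells under the microscope before deciding how many flasks to seed.

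I must keep the unattached cells as well, and compare all three populations at matching passages. With human cells, all three grow similarly and become largely CD44 and CD90 positive in culture. I'll therefore stain both fresh and cultured samples, using antibodies validated for pig. I'll also differentiate each population towards fat, bone and cartilage, because the potential of unattached cells is disputed.

My opinion will rest on matrix after three weeks in alginate, where attached human cells have shown no edge over unsorted ones. Collagen findings are inconsistent, so I'll measure types I and II alongside glycosaminoglycan, and repeat everything with several animals. If no benefit appears, I'll recommend the unsorted digest. If the group specifically wants progenitors, I'll clone at low density and test which clones keep dividing.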